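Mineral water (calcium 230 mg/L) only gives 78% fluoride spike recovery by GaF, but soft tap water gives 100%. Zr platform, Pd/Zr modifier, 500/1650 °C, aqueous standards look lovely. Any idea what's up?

Calcium is my best bet, because 1650 °C is hotter than you need. GaF forms efficiently at 1200 to 1300 °C, where calcium interferes little. Much hotter, calcium probably atomizes and takes fluorine as CaF, so you form less GaF than in your standards or soft tap water.

Keep pyrolysis at 500 °C and scan vaporization from 1100 to 1650 °C with a standard and the water, spiked and unspiked. Work just above the signal maximum, usually around 1300 °C, then recalibrate and recheck recovery.

If it is still low, run the water at twofold and fivefold dilution, spiking after dilution. If recovery climbs towards 100% and the fluoride is still comfortably measurable, dilution is your fix. Otherwise, work through these in order:

- Confirm the calcium effect by adding 230 mg/L calcium, as nitrate, to a standard and a blank. If the net signal drops, try doubling the gallium, then match the calcium in your standards if suppression remains.
- Check the label for chloride, which ties up gallium as GaCl. If it is high, test a standard with the same level added as sodium chloride. Extra gallium helps here too.
- Make sure sample plus spike sits within the linear range. Mineral waters can contain over 1 mg/L fluoride, and curvature looks just like poor recovery.

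If recovery stays low, use standard additions at three levels, which also suits waters of varying hardness better than one matched calibration. A fluoride electrode with TISAB makes an easy cross-check. Rerun any hard waters you have already measured, as they may be low too.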